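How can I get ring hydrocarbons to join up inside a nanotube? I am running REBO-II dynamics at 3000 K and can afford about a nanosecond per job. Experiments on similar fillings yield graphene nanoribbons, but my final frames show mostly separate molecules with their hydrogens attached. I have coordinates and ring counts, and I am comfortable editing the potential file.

A quick fix that strips off the hydrogen can give impressive hexagon counts for what are really cages. Ribbons need hydrogen along their edges to stay flat, so weaken C–H only modestly, to about 3.8 eV. Raise its attractive exponent from 1.4344 to 1.54 Å⁻¹ and leave released hydrogen in the box. The window is narrow and depends on the precursor, so try 1.50 through 1.57 in increments of 0.01. Accept a hexagon-rich, nearly planar product retaining about 0.3 hydrogens per guest carbon. If bare carbon curls up, reduce the exponent.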